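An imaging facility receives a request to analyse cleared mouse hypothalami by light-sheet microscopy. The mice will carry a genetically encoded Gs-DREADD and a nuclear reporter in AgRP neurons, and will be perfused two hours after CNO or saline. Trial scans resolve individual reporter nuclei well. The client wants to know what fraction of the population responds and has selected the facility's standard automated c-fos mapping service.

**1. What must the facility do first?**

It must add phosphorylated CREB (pCREB) as the primary channel. In AgRP neurons, Gs can raise pCREB and drive prolonged feeding without detectable c-fos, while Gq produces the opposite staining. Imaging every cell cannot reveal a marker that was never induced, so the standard service could report almost no response.

**2. How should the response be measured?**

Dose fed mice early in the light phase with 1 mg/kg intraperitoneal CNO. Calculate each animal's percentage of reporter nuclei containing pCREB, and compare with saline controls and CNO-treated mice lacking the receptor. Obtain the difference, Δ, and between-mouse standard deviation, σ, from a pilot. Then image about 16(σ/Δ)² + 1 mice per group for 80% power at two-sided α = 0.05.

**3. What needs checking before the full run?**

Both stains must work throughout cleared tissue. Mice fasted for 20 hours test pCREB, and activated Gq-DREADD mice test c-fos. Because the pattern rests on little evidence and may vary with receptor expression, the pilot should include both markers.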